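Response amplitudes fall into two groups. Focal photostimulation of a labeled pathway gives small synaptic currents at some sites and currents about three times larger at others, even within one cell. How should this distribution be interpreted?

The likeliest explanation is that you recruit different numbers of axons or synaptic contacts at different sites. Two amplitude groups alone don't establish two synapse types, and a threefold ratio needn't mean three fibers.

At several small and large sites in one cell, raise the power gradually from below threshold, collecting 20 to 30 trials per level. These are the patterns to look for:

- If large responses reach a plateau and then step up again, they probably combine several axons.
- If small responses are late and jittery, then grow and tighten with more light, you may have been barely activating one terminal, which can reduce its release. This may not occur in your pathway, so check whether they plateau near the large size.
- If large responses appear all or none and hold a plateau, they probably come from one stronger connection. Replacing calcium with 2 to 4 mM strontium lets you compare quantal events, with similar sizes implying more release sites or higher release probability.
- If small responses rise more slowly and come from distal sites, dendritic filtering is probably contributing.
- If large responses have late, variable components, suspect polysynaptic recruitment, and test with 1 µM TTX plus 100 µM 4-AP.

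Measure successes separately from failures, since averaging them together makes unreliable inputs look small. Check that the groups persist within cells at stable series resistance, and remember that several sites may lie along the same axon. I'd only propose two input classes if the difference survives with a small spot on each site's first plateau and tracks another property, such as kinetics or AMPA/NMDA ratio.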